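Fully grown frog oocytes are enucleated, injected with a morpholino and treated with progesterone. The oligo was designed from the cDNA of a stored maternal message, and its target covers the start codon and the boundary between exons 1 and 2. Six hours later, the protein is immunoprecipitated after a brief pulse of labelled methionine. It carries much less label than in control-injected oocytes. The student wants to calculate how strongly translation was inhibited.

Start from what produces the signal. In a brief pulse, incorporated label S is proportional to the amount of mature message M multiplied by its translation rate k.

A morpholino can lower k by obstructing initiation. Where pre-mRNA is being processed, it can also lower M. A target across an exon junction can cause intron retention with only about 12 consecutive bases paired, though support for this is slim. A target within an internal exon can cause skipping, even at the start codon. In such cells, RT-PCR for longer and shorter products must precede any claim about k.

These oocytes have no nuclei. Their stored message was spliced before injection, and no new pre-mRNA is being made. The exon boundary in the target is therefore irrelevant, and the ordinary calculation applies.

With equal message in both groups, M cancels:

Fractional inhibition = 1 − S(morpholino) / S(control).

Subtract background and normalise each signal to total incorporated label first. Confirm specificity with a non-overlapping oligo as usual, and report the result as inhibition of translation.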